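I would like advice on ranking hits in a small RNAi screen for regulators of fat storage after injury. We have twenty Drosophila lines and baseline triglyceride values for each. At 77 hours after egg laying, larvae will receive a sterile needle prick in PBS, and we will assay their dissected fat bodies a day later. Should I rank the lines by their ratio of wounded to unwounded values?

That ratio is useful only if the fat body stays intact. Larvae are pressurized, and pricking them in PBS often ejects fat body and gut, so tissue loss could pass for a hit.

Make your punctures with the larvae submerged in mineral oil. Leave them in that oil on ice for ten minutes, then put them back on food. Give unwounded animals the same oil and chilling, and drop any larva with tissue protruding. This advice reflects practical experience only, so check extrusion and next-day survival in one line before screening all twenty.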